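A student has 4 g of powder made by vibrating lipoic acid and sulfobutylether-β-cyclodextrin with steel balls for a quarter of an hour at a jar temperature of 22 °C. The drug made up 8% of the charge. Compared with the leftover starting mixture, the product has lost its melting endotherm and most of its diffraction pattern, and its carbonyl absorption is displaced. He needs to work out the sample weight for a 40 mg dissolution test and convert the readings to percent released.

Most people would divide 40 mg by 0.08 and weigh 500 mg. That assumes every molecule survives, yet collisions generate local heat and shear that a thermostat cannot remove. Degradation can also erase crystal signals and move infrared bands, so his observations do not test the assumption.

Let N be nominal loading and R the fraction recovered intact. A powder mass m contains m × N × R of drug. If a fraction f of this dissolves, the release calculated from the recipe is

apparent release = (f × m × N × R) / (m × N) = f × R.

The curve alone cannot separate f from R. Losses can reach roughly two fifths, although that figure has little evidence behind it and cannot serve as a correction. R must be measured independently.

1. Sonicate several fresh portions in equal volumes of methanol and water, filter, and run HPLC at 215 nm. Treat the starting mixture identically to verify extraction.
2. Compute L = intact drug mass / powder mass. Then R = L / N, after allowing for moisture changes.
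3. If R is low, extend the extraction and analyze rinses of the jar and balls, since unextracted or stuck drug also goes missing.
4. Weigh m = 40 mg / L. If L were 0.05, for example, he would need 800 mg.
5. If the loss is large, change the preparation, since a bigger portion carries more cyclodextrin and any breakdown products. Dissolve 1 g of solids in 50 mL of water at 40 °C, cyclodextrin first. Freeze-dry some, spray-dry some with a 120 °C inlet and a 54 °C outlet, and compare recoveries.
6. If milling is unavoidable, lower the energy and sample over time to see whether crystallinity vanishes before L drops.
7. Report f = dissolved drug / (m × L), multiplied by 100, and confirm that dissolved and undissolved drug together equal m × L.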